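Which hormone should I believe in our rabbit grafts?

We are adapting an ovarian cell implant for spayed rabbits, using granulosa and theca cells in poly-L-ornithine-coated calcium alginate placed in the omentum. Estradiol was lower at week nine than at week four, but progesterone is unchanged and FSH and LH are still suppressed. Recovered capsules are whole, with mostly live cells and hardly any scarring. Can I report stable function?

Not yet, because those reassuring findings can accompany real estradiol loss. In rats, it can begin near day 40-60 with capsules like yours. When progesterone stays put, a gel change, perhaps calcification, is a better first suspect than luteinization.

Rabbits may differ, and even rat results conflict without explanation, since uncoated beads beneath the skin can hold output for 12 weeks. Confirm your trend with weekly estradiol until day 90, and stain explants for mineral. Next time, run strontium and calcium crosslinking side by side, as limited evidence suggests strontium prevents both calcification and the drop.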